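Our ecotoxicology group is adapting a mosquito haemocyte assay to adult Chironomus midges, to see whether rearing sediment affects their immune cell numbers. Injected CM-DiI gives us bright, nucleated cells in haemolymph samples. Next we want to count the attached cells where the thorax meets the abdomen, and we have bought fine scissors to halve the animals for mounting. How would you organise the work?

Start with whole midges, because your scissors would pass through flight muscle next to the counting area. In mosquitoes, disrupted flight muscle takes up CM-DiI and becomes bright enough to hide neighbouring haemocytes. Midges may well behave similarly, but the evidence comes from mosquitoes, so build in a check.

Take the mosquito conditions as a starting point: about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS, followed by 20 minutes alive at 27°C. Make a small injection wound away from the junction. Chill each midge, hold it dorsal side up without flattening the thorax, and move the wings clear. Count immediately through the cuticle within a defined area, confirming nuclei wherever possible.

For the pilot, go on to halve those same individuals and score that area again. Consistently positive values for intact minus dissected counts, together with newly glowing fibres, would indicate the same masking.

Deep cells and those under dark cuticle may escape the intact count. Check visibility in adults from every sediment, and keep to one preparation for the main experiment.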